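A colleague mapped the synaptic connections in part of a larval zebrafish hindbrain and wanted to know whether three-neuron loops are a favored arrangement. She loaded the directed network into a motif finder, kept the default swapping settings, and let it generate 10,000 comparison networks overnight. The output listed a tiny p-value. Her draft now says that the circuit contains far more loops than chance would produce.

The loop is only a candidate until the result survives independent runs. Successive networks made by swapping inherit much of their wiring, and a run can spend all night among similar ones. Another seed could shift the reported p-value by orders of magnitude.

She should launch four or more chains with separate seeds, keep the loop count from every network, and overlay the histograms. The centers, spreads and conclusions should match. Otherwise she needs more swaps before sampling and between samples, and must call significance unresolved if that fails. Agreement is reassuring, although it does not prove uniform sampling.

The words "more loops" also need checking. Her software may divide loops by all connected three-neuron subgraphs, a total that swapping changes. That supports only "a larger share of subgraphs," and the raw count could even be depleted.

The revision should give the statistic, swap settings, fold enrichment and each run's empirical p-value, (b + 1)/(N + 1), where b of N networks have at least her observed value.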